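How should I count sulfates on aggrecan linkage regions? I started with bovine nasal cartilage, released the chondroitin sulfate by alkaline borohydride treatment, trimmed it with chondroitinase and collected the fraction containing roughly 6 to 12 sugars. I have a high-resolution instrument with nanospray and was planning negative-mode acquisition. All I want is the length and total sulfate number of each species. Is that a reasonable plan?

Yes, use negative mode. That choice becomes costly when trimmed chains are still attached to unknown peptides, because negative mode sequences peptides poorly and polarity switching spends time needed for weak precursors. For those samples, one gentle positive run can supply the peptide from HCD and the sulfate count from MS1, where loss appears limited.

Your borohydride treatment removed the chains from the protein. There is no peptide to sequence, and free acidic sugars ionize well as anions. Proceed as follows.

1. Desalt the fraction thoroughly and remove residual borate, since salts suppress the signal and spread it among adducts.

2. Infuse it in aqueous methanol, or separate it by HILIC with a volatile ammonium buffer. Use a low, stable spray voltage and turn off added source fragmentation.

3. Collect high-resolution negative MS1 spectra over about m/z 300–2000.

4. Read each charge z from the isotope spacing, and calculate the neutral monoisotopic mass as M = z × (m/z + 1.00728). Subtract 21.9819 Da for each sodium that replaces a proton.

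5. Calculate s = (M − 1013.3071 − 379.1115k)/79.9568. The first constant is the reduced, unsaturated hexasaccharide, and k counts additional disaccharides. Try k from zero to three, and accept a nonnegative integer s whose composition matches within 10 ppm.

6. Consider phosphate, which adds 79.9663 Da and is easily mistaken for sulfate. If the mass cannot settle the question, treat an aliquot with alkaline phosphatase and look for a shift.

7. Run a pure sulfated oligosaccharide standard under the same conditions. If a substantial peak appears one sulfate below its known composition, soften the source and repeat.

Report the length as 6 + 2k sugars, with the sulfate count taken from the intact ion. Anions can also shed sulfate during collisions, so fragments should only support the assignment.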